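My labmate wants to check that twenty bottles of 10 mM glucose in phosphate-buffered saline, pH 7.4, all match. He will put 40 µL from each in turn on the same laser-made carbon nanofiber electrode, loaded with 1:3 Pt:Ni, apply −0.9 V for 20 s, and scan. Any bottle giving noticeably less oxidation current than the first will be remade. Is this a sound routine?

As written, it could reject good bottles. The electrode's glucose current wanes with repeated use, which the −0.9 V pulse does not prevent, so identical solutions will look weaker toward the end. He should follow each scan with a 60 s hold at −0.2 V versus Ag/AgCl before removing the drop. Resting at 0 or +0.2 V is less effective. Because 10 mM is above the linear range, he should also dilute every aliquot equally, to below 0.5 mM for anodic current. I would approve the routine with those changes.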